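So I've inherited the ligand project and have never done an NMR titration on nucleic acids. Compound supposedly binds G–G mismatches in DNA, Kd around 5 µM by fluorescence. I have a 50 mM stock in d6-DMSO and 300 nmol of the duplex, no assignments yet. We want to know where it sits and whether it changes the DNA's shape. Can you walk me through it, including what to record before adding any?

Assign the free duplex first, then titrate while watching the imino protons. At NMR concentrations, a 5 µM ligand binds almost stoichiometrically, so you'll learn the site and stoichiometry but won't get a good Kd.

1. Dissolve 200 nmol in 280 µL (about 0.7 mM) for a Shigemi tube, using 10 mM sodium phosphate, 100 mM NaCl, 0.1 mM EDTA, pH 6.5, 10% D2O and DSS. Heat to 90 °C and cool slowly. Avoid potassium, which encourages quadruplexes.
2. Record 1D spectra with excitation sculpting from 5 to 35 °C and choose a temperature with sharp iminos. Watson–Crick signals lie around 12 to 14 ppm, and mismatch signals often at 10 to 11.5. G–G usually forms a syn–anti Hoogsteen pair whose partners swap roles, with only one imino bonded even if you see two.
3. Collect a 150 ms water NOESY, then a TOCSY and 60 and 250 ms NOESYs in D2O. Assign by walking between H6/H8 and H1′, with cytosine H5–H6 peaks as landmarks. Record a phosphorus spectrum too, and an aromatic 1H–13C HSQC, where a syn C8 lies roughly 4 ppm downfield.
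4. Check the compound's spectrum and solubility in buffer alone.
5. Run a pilot on 50 nmol in 500 µL. Dilute some stock to 10 mM in d6-DMSO, so that 1.25 µL is 0.25 equivalents. Add in those steps to two equivalents, mixing promptly and recording a 1D each time. Use the last 50 nmol as a control with matching DMSO, up to 2%.
6. Return the main sample to 90% H2O and titrate to the pilot's endpoint. Here, 1 µL of 50 mM stock is 0.25 equivalents. Repeat the 2D and phosphorus spectra.

New peaks growing in mean slow exchange, while moving peaks mean fast exchange. If they broaden, reach saturation and vary the temperature. Stop at cloudiness or general signal loss.

Clustered shift changes suggest the site, but ligand–DNA NOEs establish it. For shape, look for broken sequential NOEs, upfield iminos and shifted phosphorus signals, which together suggest intercalation or a displaced base if absent from the free duplex. A newly strong H8–H1′ NOE at 60 ms indicates a syn guanine, but the ligand may simply have stopped the swapping that broadened this peak. Compare free and bound C8 shifts before claiming a flip. If the free peaks are too broad, trap one orientation in a reference duplex with N1-methylguanine at one mismatch position, checking that the remaining iminos barely move.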